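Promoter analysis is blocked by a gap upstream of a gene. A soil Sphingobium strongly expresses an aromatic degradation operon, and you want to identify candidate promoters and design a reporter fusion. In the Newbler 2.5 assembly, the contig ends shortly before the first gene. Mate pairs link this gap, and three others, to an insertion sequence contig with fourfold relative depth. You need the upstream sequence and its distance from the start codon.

Reconstruct the junction before predicting promoters. The insertion sequence contig pools about four copies, and its tip may carry DNA that flanks just one. Pasting it in could place another locus's promoter before your operon and duplicate an overlap, distorting the spacing. Requiring a perfect terminal overlap could instead make you wrongly exclude the element.

1. Use BLASTN to compare 1,000 bases from each gap edge with all contigs on both strands. Identity above 95% and an E-value below 1e-10 within the aligned segment are reasonable, unoptimised starting values.

2. Retain properly oriented matches that continue into the gap, including those with an unaligned repeat tip. Look for that tip beside the other three gaps to check its origin.

3. Delete the conflicting tip, keep your operon's own flank, and build the consensus with one copy of each overlap.

4. If the flanks also join directly, test the insertion first, because a target-site duplication can mimic an empty site.

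5. Check the length against the mate-pair estimate, remap the reads, and polish the element using pairs anchored in unique sequence.

Base promoter predictions and reporter primers on this corrected sequence.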